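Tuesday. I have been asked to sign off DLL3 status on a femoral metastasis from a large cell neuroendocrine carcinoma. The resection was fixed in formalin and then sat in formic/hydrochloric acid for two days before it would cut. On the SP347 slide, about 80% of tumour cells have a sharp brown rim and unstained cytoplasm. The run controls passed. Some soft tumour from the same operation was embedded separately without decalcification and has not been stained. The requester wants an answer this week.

My instinct says that anything surviving two days of acid must be real, but that treatment can also put membranous staining on DLL3-negative cells. I would expect true expression to show cytoplasmic granules, and I see none. Having 80% of cells stained does not settle it, and neither do controls that never entered the acid.

I will report "indeterminate, possible decalcification artefact". I cannot say negative, because the acid may have removed genuine signal too. Another section from this block would carry the same damage, so I will stain the undecalcified soft tumour and assign status from that.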